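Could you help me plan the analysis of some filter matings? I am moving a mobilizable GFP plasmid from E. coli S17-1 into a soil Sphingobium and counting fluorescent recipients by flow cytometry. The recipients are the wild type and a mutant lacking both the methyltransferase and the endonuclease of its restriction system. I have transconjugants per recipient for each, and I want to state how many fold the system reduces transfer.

First build a recipient lacking only endonuclease activity, and divide its transfer frequency by the wild type's, using unprotected plasmid. Your present mutant also lost methylation, which can unleash a nuclease against donor-methylated DNA. Equal frequencies could therefore hide two different strong barriers.

How often this occurs is unknown, so check your double mutant. Mate it with matched donors that have or lack methylation, and electroporate it with its own and wild-type-derived plasmid. Repeat after growth with the methyltransferase restored, alongside empty vector. A penalty on methylated DNA that restoration relieves points to a second barrier.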